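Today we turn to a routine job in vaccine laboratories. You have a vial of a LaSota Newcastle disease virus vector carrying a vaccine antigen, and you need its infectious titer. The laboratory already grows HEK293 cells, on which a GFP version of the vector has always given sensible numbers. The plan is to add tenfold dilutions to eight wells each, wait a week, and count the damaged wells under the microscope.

Titrate this vector on adherent Vero cells in serum-free VP-SFM. Your assay counts only the infection you can see, and cells can support replication while looking almost normal. HEK293 may show just a few isolated rounded cells, and chicken DF-1 cells may show nothing. The GFP history is poor reassurance, because visibility changes with the construct and the medium. In this layout, each overlooked well takes about 25% off your titer.

Seed 15,000 Vero cells per well in 100 µL of glutamine-supplemented VP-SFM. The next day, replace the medium with 100 µL of diluted virus containing 1 µg/mL TPCK-trypsin, giving mocks the same trypsin. Incubate at 37°C and read on days 4 and 7. Score aggregates of rounded cells or monolayer disruption absent from mocks, with the vaccine itself as your positive control. Then calculate the 50% endpoint.

This advice rests on limited evidence that does not separate cell effects from medium effects. For each new construct, compare cells and media on triplicate plates, looking for clear early damage, the highest titer and healthy mocks.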